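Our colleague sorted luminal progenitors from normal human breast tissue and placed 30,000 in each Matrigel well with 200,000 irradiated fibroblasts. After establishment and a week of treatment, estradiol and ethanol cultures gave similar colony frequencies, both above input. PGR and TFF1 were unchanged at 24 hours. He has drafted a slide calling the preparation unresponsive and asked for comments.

That conclusion is premature. The rise in his ethanol control suggests background stimulation. Fibroblasts can almost double progenitor frequency unaided, leaving estradiol to add perhaps a tenth where it might otherwise double it.

He should repeat the experiment with progenitors only, at 50,000 per 50 µL growth factor-reduced gel, avoiding phenol red throughout. Seven days with 100 µg/mL bovine pituitary extract should precede seven extract-free days of vehicle or 10 nM estradiol, each with and without 500 nM fulvestrant. All arms then enter identical colony assays on feeders. A receptor-dependent gain should disappear with fulvestrant.

His transcript results do not settle the matter either. Estradiol commonly induces PGR, yet responsive cultures can leave both PGR and TFF1 unchanged. After 48 hours in 5% charcoal-stripped serum, spare gels should receive hormone or vehicle for 24 hours before measurement of PGR, GREB1, H19 and ESR1. A seventh-day treatment sample may help.

Findings elsewhere are mixed, and density may contribute. He should therefore check feeder-free survival and run parallel feeder wells with equal epithelial numbers.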